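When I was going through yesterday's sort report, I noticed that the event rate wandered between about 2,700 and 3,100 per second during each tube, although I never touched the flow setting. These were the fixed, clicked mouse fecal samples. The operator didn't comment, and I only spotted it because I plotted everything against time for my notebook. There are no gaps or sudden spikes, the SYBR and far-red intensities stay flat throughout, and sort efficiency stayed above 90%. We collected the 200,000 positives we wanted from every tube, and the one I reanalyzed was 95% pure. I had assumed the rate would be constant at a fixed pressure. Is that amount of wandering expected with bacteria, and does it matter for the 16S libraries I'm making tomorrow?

Yes, that much wandering is normal, and it won't affect your libraries. You're seeing about 7% either side of 2,900 events per second. Fixed pressure only holds the flow roughly steady, and the count also varies with mixing and with small particles hovering around the trigger threshold. Stable fluorescence, efficiency above 90% and 95% purity all point to a good sort.

Go ahead tomorrow, bearing in mind that 200,000 fixed cells give little DNA:

- Include an extraction blank, a PCR blank and, if you have it, some sheath fluid from the sort.
- Lyse directly in a small volume if you can, since tiny pellets are easily lost.
- Use the same cycle number throughout, usually around 30, and save some template in case you need a repeat.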